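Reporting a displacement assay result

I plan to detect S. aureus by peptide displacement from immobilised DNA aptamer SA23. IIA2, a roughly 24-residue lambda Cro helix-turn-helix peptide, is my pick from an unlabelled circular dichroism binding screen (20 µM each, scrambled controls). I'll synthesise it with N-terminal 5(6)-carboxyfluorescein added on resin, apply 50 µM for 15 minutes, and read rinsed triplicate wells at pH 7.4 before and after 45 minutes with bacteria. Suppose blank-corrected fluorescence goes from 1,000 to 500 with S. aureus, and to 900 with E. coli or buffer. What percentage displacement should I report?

My readout is the fluorescein left after rinsing. Reading at pH 7.4 limits pH effects, and without specific displacement I'd expect about 900, as with buffer.

Could the label have abolished binding? It adds bulk and negative charge, and I screened without it. But it sits at a terminus, 50 µM is generous loading, and the signal survives rinsing and 45 minutes in buffer. Peptide merely stuck to the well would have little reason to leave only with S. aureus, so a serious loss of binding seems unlikely.

Could S. aureus nuclease cut the aptamer and release the peptide instead? That would matter in culture supernatant, but the enzyme is largely secreted and needs calcium, so I'd expect little effect from washed cells in calcium-free buffer. I'd apply them that way.

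The signal falls by 50% with S. aureus and by 10% with either control. I'd report 40% specific displacement, calculated as (900 − 500)/1,000, alongside those raw losses, with none above background for E. coli. Normalising to the buffer-treated signal instead gives 44%, so I'd state my denominator.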